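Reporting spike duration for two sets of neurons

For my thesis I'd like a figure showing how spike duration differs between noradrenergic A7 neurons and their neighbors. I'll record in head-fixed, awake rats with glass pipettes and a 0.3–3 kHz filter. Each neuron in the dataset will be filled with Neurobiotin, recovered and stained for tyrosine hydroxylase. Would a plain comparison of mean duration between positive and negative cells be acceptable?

Best answer: Yes, that is the right comparison.

Duration causes trouble in rat A7 when it is used to decide which unlabeled cells are noradrenergic. The candidates overlap ordinary neurons in width and mostly lack a notch after the peak. In that setting you would flag them by dividing trough time by first-phase duration, and then require a position among tyrosine hydroxylase-positive neurons.

You will be filling and staining every cell you analyze. Group membership therefore comes from the cell itself, and overlapping widths cannot put anything in the wrong group. A positive neuron with a narrow spike stays positive, and a negative neuron with a very late trough stays negative. Your question is also about duration, which milliseconds express directly.

Average each neuron's spikes, measure between the same landmarks throughout, and state the landmarks and filter in the legend. Then plot the durations by staining result and run the comparison you planned.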